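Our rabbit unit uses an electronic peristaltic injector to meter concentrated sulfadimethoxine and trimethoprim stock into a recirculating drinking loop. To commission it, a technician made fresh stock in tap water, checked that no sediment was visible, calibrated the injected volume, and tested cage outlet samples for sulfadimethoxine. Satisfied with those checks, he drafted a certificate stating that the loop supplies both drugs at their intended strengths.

Using one ingredient as a tracer for both misses selective loss. Trimethoprim can be left behind in concentrated stock or tubing, however accurate the injector and however uniform the mixture looks. It may reach the cages at under a tenth of target while sulfadimethoxine passes. The loss in this loop is unknown. Before signing, he should assay each drug at several outlets across a full stock cycle and divide each result by its own target. Until then, the certificate should list trimethoprim delivery as "not determined".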